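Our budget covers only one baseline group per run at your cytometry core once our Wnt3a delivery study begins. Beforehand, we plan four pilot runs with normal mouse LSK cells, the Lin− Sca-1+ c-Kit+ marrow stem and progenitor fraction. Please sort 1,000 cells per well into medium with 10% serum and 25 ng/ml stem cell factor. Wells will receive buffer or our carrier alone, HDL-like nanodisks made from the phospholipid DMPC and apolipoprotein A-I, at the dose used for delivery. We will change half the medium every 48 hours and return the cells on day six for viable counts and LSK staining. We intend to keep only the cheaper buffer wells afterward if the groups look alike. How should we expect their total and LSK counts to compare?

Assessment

Stem cell factor with serum is a lean culture condition for LSK cells. At 1,000 cells per well, with no thrombopoietin or Flt3 ligand, many will die or differentiate, so anything that improves survival can noticeably change the day-six yield.

Apolipoprotein A-I disks accept cholesterol from membranes, which can dampen growth signaling and might lower counts. That restraint matters most in cholesterol-loaded cells and for IL-3 or GM-CSF responses, and neither cytokine is added here. Serum also supplies replacement cholesterol, so strong suppression seems unlikely. Membrane damage from DMPC is similarly doubtful, because it is a two-chain, zwitterionic lipid held in a protein-bound bilayer and has little detergent action.

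The disks also deliver phospholipid that dividing cells can remodel into membrane, and they take up oxidized lipids that would otherwise stress sparse cultures. HDL-like particles can promote survival signaling as well. Serum provides some of this already, but fetal serum at 10% contributes little HDL, so the carrier could be a substantial addition. Small benefits compound: a 15% daily advantage in net growth gives about 2.3 times as many cells after six days. Because survival support would reach primitive cells as well as their progeny, absolute LSK numbers could rise even if their percentage stays level or falls.

Half-medium changes could dilute this effect, since two changes without fresh carrier leave a quarter of the starting dose. They would not undo an early survival advantage, however, and replenishing the carrier would sustain it.

The forecast is that carrier wells will contain more total cells and probably more LSK cells than buffer wells, without any Wnt3a. Confidence is moderate, and the size of the difference will depend on dose. A buffer baseline therefore risks crediting Wnt3a with expansion caused by its vehicle. Run the four pilots, comparing absolute counts within each run, but budget for empty nanodisks as the single baseline group in the delivery study.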